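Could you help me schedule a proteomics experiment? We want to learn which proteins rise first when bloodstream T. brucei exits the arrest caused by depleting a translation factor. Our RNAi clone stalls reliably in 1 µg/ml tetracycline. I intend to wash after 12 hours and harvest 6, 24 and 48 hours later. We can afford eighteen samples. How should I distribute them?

Recovery starts only when inducer falls below its active level, which may be long after washing. Your samples could therefore capture continuing knockdown.

Before booking anything, compare doxycycline at 0, 30, 100, 300, 1,000 and 3,000 pg/ml with your present induction. Keep the lowest dose giving full arrest every time. Start by expecting about 300 pg/ml, though that figure comes from a single VSG line. Such doses allow washout despite doxycycline's potency, while tetracycline requires around 2 ng/ml and seems more erratic. Then pilot three days of post-wash counts and mRNA, and place harvests around the restart.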